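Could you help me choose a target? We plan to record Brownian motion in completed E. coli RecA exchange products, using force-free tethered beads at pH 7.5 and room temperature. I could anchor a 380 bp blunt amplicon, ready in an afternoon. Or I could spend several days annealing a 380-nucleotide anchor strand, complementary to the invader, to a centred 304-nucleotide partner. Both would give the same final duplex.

Although the products match, the starting molecules differ in whether they offer any unpaired sequence. On a short, surface-held target, that strongly affects how often a visiting strand stays. Exposed ends probably make invasion easier, and may also let torsional strain escape.

Your amplicon offers none, and at pH 7.5 it will yield almost no products. The days saved at the bench would be lost watching beads arrive and leave. Dropping to pH 6.5 would only bring you to about one stable tether in twenty encounters.

Take the annealed construct. It leaves 38 complementary nucleotides at each end, within the 35–40 known to work, and should turn about 10–20% of encounters into stable tethers at your pH. Gel-purify both strands and then the hybrid, because leftover anchor strands could catch beads without exchanging anything. Preform the filaments with 2 µM RecA, 2 mM ATP and ATP regeneration. Include a chamber without RecA, where the tails alone should capture in only about 1% of encounters.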